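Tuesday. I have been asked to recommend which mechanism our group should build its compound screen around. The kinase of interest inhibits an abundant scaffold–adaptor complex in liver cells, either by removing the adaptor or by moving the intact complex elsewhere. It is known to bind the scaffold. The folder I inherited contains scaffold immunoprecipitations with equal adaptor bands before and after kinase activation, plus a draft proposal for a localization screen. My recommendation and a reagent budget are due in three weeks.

Choosing localization assumes that adaptor removal has been excluded, and I don't think these blots exclude it. A scaffold antibody collects complexes whether or not the kinase is touching them. Supposing 1% are engaged and half of those shed adaptor, I would be looking for 0.01 × 0.5, or a 0.5% difference. Either mechanism could give these bands.

Before budgeting, I need to see what the kinase itself carries. I'll check that scaffold binding survives our buffer, then precipitate total kinase from milligrams of resting and activated lysate, with IgG and input controls. I'll blot all three proteins and calculate adaptor/scaffold and scaffold/kinase.

If only the first ratio drops, disassembly stays on the list, and I'll check whether an inhibitor blocks the drop. I would still have to consider a preference for bare scaffold, and show that this small pool matters downstream before screening against it. If both subunits drop equally, that is merely less binding. If both ratios hold with bands well above background, localization becomes the better investment.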